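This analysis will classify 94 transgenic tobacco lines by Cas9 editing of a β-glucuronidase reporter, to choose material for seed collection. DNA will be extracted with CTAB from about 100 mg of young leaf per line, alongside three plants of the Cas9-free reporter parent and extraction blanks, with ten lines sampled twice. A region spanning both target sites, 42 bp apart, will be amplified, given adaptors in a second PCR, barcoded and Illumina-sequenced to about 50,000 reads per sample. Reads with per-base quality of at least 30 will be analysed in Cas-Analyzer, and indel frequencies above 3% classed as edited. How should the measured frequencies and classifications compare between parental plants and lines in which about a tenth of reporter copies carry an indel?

PCR and sequencing errors could add apparent edits, but they are mostly substitutions, which are not scored as indels. Outside long homopolymers, spurious indels should affect roughly a few tenths of a percent of reads or less, and the parental plants will measure that background on the same amplicon. It would have to be at least tenfold higher to reach 3%. By comparison, editing in a tenth of copies gives about 5,000 of 50,000 reads, with negligible sampling error.

Parental plants should therefore read near zero and be classed as unedited, while these lines should read roughly 10% and be clearly classed as edited.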